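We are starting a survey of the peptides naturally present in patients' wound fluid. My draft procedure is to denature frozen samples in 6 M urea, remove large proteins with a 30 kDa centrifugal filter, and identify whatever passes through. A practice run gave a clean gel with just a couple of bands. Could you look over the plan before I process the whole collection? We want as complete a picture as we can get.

The most valuable change is to put RapiGest or trifluoroacetic acid (TFA) into the mixture before it reaches the filter. Your clean gel may reflect poor recovery. Urea by itself tends to give few bands and fewer identifications, even when the fluid is rich in peptides.

For each preparation, combine 100 µL of fluid with 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4. Using your practice sample, make one version with 0.05% RapiGest, one with 0.1% TFA, both as final concentrations, and one with neither. Allow half an hour at room temperature. Centrifuge through buffer-rinsed 30 kDa regenerated cellulose for another half hour at 14,000 g, follow with 100 µL of matching buffer, and pool.

View the three filtrates together on a silver-stained Tricine gel. A fuller additive lane shows that the draft procedure was leaving peptides behind. Let unique peptide counts from undigested LC-MS/MS decide the buffer for the collection, as protein counts may barely differ. Support for the recipe is modest, so measure the gain yourself.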